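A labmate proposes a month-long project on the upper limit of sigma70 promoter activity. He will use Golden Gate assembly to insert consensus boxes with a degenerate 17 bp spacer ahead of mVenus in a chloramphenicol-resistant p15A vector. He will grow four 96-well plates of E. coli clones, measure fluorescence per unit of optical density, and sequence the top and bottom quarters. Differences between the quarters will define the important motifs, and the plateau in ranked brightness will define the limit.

The measurements are sound, but the colonies will be a biased sample of the design. He should expect most to carry the two-base extended −10 motif, compared with about one in sixteen by chance. Both quarters will be enriched, so contrasting them misses what they share. Limited evidence points to selection during cloning, of unknown cause. His plateau could therefore mark either the loss of stronger variants or a real limit on transcription.

I recommend these changes:

1. Alongside the planned library, clone the same degenerate pool without promoter boxes, and a library with 15 bp spacers.
2. Transform equal DNA amounts into one batch of competent cells and count colonies. Expect several-fold fewer with 17 bp than with 15 bp, although that estimate rests on little and may partly reflect assembly efficiency.
3. Sequence clones from every library, chosen regardless of fluorescence.
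4. At each position, calculate the fraction carrying each motif, and compare it with the controls and with chance.

Agreement in both yield and composition would make heavy selection unlikely and allow his original analysis. Skew that appears without a promoter points to synthesis or cloning bias. If yield alone is low, he should repeat the assembly. If only the 17 bp promoter library is skewed, he should treat it as selected, however full the plates look, and should not assume that its enriched motif strengthens the promoter.

Switching to a weak ribosome binding site will not settle the matter. Cutting reporter output about 30-fold that way does not bring out stronger promoters, and an unchanged plateau doesn't prove a true maximum. He could try keeping transcription repressed until the assay, but this is unproven and counts as a fix only if yield and composition approach the controls.

Failing that, he should report his top value as the strongest recovered in this construct, a lower bound on the true maximum.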